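Does renewing a treatment renew its effect? In zebrafish larvae given fresh flavopiridol daily, the enzyme activity that the drug suppresses can recover, possibly because feedback supplies more enzyme. Some genes that first fall later rise. A late measurement can thus misrepresent both the size and the direction of an initial response.

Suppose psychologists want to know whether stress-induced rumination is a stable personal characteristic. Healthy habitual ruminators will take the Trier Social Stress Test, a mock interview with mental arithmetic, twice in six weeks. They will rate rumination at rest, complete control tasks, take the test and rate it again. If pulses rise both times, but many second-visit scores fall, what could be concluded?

The second measurement comes from subjects already exposed, and experience can itself reshape a response. Like the late larvae, returning volunteers may give a poor picture of their original sensitivity, and be wrongly classed as having become resilient.

On this test, reliable increases over early rest can slip from about 40% to 2% with repetition, while pulse and distress still respond. Roughly a third may end reliably lower. Unlike the genes, though, they may not have changed direction, since rumination can subside before the interview begins. Take an extra rating immediately before the stressor, and compare final scores with both baselines, visit by visit, before claiming failure or reversal.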